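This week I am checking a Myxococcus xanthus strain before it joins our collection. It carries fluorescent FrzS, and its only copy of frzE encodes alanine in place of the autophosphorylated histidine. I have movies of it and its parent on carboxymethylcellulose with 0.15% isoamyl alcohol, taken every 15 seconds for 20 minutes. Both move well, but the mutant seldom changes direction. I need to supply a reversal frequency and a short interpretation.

Can scarce reversals be read as scarce signal here? That reading fails when a pathway has lost a brake, retains a working kinase and is stimulated hard. FrzE receiver mutants fit that description, and they nearly stop reversing at high doses, probably because they signal too much. Such a strain would need a titration and a test for rescue by removing FrzZ.

This substitution, however, removes the histidine on which FrzE autophosphorylates, and there is no second copy. The kinase cannot pass on phosphate however strongly the receptor is stimulated. Excess Frz signal is ruled out, so the ordinary comparison will do, and a dose that makes the parent reverse often suits it well.

1. I will select isolated, moving cells that can be followed for at least 10 minutes, applying the same criteria to both strains.

2. I will mark each direction change and accept it only if FrzS switches poles. Pilus-driven cells can slip backward without reversing, and a few false events would noticeably inflate such a low rate.

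3. I will divide accepted reversals by total tracked time for each strain and express the result per cell per hour. Cells that never reverse still contribute their time.

4. I will calculate rates separately for any independent cultures and report their spread, along with the number of cells and the time observed. If the movies come from one culture per strain, I will say so.

5. I will compare speeds to confirm my impression that the mutant moves normally, then report its reversal frequency beside the parent's.

If the verified counts agree with what I see by eye, the entry will say that this strain is motile and rarely reverses, as expected from loss of FrzE kinase activity. The existing movies are enough for that conclusion.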